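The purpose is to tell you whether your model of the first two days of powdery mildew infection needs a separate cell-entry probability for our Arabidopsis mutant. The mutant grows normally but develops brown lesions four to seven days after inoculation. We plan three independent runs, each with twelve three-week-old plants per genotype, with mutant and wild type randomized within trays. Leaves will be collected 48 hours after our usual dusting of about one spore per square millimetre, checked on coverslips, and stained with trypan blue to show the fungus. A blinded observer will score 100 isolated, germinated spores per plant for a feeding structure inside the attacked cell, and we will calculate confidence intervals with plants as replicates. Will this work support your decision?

The model needs the probability that a germinated spore enters the cell it attacks, and a feeding structure, or haustorium, is direct evidence of entry. Timing could distort that count if many spores were still trying to penetrate at harvest. Powdery mildews generally form their first haustorium within about 12 to 24 hours, so sampling at 48 hours allows roughly twice the time required. A delay of a few hours in the mutant would go unseen, but would barely change the cumulative probability over two days.

The lesions could matter because trypan blue also stains dead plant cells, which might obscure haustoria. However, they appear two to five days after your harvest. Microscopic death can precede browning, but the mutant grows normally, and nothing you describe suggests widespread death during entry. Late lesions are quite compatible with normal penetration followed by restricted colony growth, so finding no difference would be a useful answer.

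Neighbouring spores could also alter a cell's defences. At one spore per square millimetre, randomly scattered spores have nearest neighbours about half a millimetre away, compared with epidermal cells roughly a tenth of a millimetre across. Most attacks will therefore be several cells apart. Dusting does produce clumps, but scoring only isolated, germinated spores deals with those and with variation in spore viability.

As for precision, 100 spores give a binomial standard error of at most five percentage points per plant. If real variation between plants adds a standard deviation of ten points, the combined figure is about eleven. With 36 plants per genotype, the difference has a standard error near 2.6 points and a 95% interval of roughly five points either way. Randomizing within trays protects that comparison, and three runs will show whether it repeats.

Yes, I am confident this will support the decision, by either revealing a meaningful difference in entry or bounding it tightly enough to justify one shared probability. Run it as you have described.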